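Seeing an unexpected mass in a protein mixed with an azide dye, a hasty reader blames contamination, since the dye's usual partners, copper and an alkyne, are absent. But at millimolar concentration an aryl azide can react directly with an unusually reactive cysteine, releasing nitrogen. The procedure itself makes the new species.

DNA footprinting invites a comparable mistake. Treatments chosen to break strands at guanine or adenine also break them at the thymine substitute aminoallyl-dU, and nobody knows how. The additional bands can pass for exposed guanines. In each case, a reagent's advertised target is an incomplete list of what it changes.

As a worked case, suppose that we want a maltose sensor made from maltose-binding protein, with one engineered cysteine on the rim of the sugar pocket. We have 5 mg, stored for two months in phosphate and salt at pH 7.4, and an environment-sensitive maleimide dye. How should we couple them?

The maleimide's list includes amines as well as thiols. Lysine adducts resemble the extra DNA bands, because they give the expected kind of signal from the wrong place. After prolonged labeling, the sensor might respond weakly, and we would wrongly reject a good position.

Neither comparison predicts whether the cysteine is available. In cytochrome b5, engineered cysteines can form disulfide dimers that TCEP leaves intact and that need about 10 mM DTT. Our protein may differ, so we compare both reductants on a nonreducing gel, allowing 30 minutes at room temperature. We choose conditions that give essentially all monomer, desalt thoroughly, and promptly add fivefold dye for two hours. Finally, whether or not the sensor responds to maltose, we map its tryptic peptides, searching for dye on cysteine, lysines and the amino terminus.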